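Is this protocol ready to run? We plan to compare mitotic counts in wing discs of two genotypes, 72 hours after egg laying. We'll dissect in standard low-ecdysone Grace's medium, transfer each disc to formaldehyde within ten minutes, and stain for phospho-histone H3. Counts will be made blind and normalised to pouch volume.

You are measuring proliferation in tissue removed from its animal, where inhibitors that the body usually clears can distort the result. Young discs cultured for hours in this medium may slow, probably because of adenosine, which is why long experiments call for adenosine deaminase at about 8.3 ng/ml.

That problem needs living tissue to spend a long time in the dish. Your discs are fixed within ten minutes, so the mitoses you count essentially reflect their state in the larva, and nothing afterwards can change their growth.

Go ahead with the medium as it is. Stage both genotypes alike, stain them together, and treat each larva as one replicate.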